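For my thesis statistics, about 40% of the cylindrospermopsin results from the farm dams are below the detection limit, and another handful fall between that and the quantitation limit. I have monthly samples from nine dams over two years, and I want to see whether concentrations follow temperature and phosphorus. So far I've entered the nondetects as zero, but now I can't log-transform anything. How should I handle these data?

Treat the nondetects as left-censored, meaning somewhere below the detection limit. Zeros or half-limit substitutions will bias the slopes with 40% censored.

1. Enter each nondetect at its detection limit, with a column flagging it as censored.
2. Keep the measured values between the two limits, or treat them as interval-censored if the lab gave no number.
3. Fit a censored regression of log concentration on temperature and log phosphorus, with a random intercept for dam. In R, brms does this using cens().
4. Check for month-to-month autocorrelation, and see whether temperature still matters after adding season.

As a cross-check, run a mixed logistic regression on detected versus not detected. Helsel's Statistics for Censored Environmental Data Using Minitab and R is the standard reference to cite.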